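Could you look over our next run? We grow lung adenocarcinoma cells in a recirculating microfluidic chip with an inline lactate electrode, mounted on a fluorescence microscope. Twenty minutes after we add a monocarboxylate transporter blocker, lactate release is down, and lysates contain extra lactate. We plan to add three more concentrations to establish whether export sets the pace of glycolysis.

Compare release sustained over 16 hours with measured permeability, imaging intracellular pH throughout. Dose and lysate lactate cannot settle this, since accumulated lactate can restore export, and slight acidification from drug or medium slows glycolysis directly.

For permeability, rapidly wash out 30 mM lactate with blocker present, multiply the initial alkalinisation rate by intrinsic buffering capacity, and divide by [H⁺]in[lactate]in. Proportional declines at steady intracellular pH support export limitation.

Reports vary, so check your cells: pancreatic cancer lines compensate, breast cancer and osteosarcoma output can stay down, and lactate inhibits mouse T-cell glycolysis.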